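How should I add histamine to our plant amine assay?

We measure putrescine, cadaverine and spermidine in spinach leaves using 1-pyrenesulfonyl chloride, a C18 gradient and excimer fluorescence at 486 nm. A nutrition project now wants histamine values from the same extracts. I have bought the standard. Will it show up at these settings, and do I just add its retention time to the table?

Yes, it forms an excimer, but you may need three retention times. Unlike your linear amines, fully labelled histamine can give three widely spaced peaks of identical mass. Using only one loses signal and introduces bias if its share varies.

Evidence for the count is limited, so run histamine alone against a reagent blank and find every excimer peak that grows with concentration, including early ones resembling impurities. Sum those areas in both standards and extracts. The last elutes just after cadaverine and can inflate it, so separate that pair to a resolution of at least 1.5.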